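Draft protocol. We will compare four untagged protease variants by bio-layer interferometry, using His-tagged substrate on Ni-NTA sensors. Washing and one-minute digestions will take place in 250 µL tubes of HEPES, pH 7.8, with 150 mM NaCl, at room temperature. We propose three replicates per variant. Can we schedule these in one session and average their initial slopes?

Comments. Tagged enzyme sticking to the nickel is the obvious concern, but these variants have no tag.

Vessel size can matter whenever a surface sheds material that might collect and return. At pH 5.5, His-tagged substrate leaches in tubes and inflates rates, whereas 4 µL drops stay level, probably through rebinding. That contrast depends on acid weakening the tag's hold. At pH 7.8, histidines are largely unprotonated and bind nickel well, so the tubes and the averaging can stand.

1. Load each sensor to the same level.
2. Wash and digest in 250 µL tubes as drafted.
3. Interleave the variants, including the routine buffer blank.
4. Average the three blank-corrected initial slopes for each variant.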